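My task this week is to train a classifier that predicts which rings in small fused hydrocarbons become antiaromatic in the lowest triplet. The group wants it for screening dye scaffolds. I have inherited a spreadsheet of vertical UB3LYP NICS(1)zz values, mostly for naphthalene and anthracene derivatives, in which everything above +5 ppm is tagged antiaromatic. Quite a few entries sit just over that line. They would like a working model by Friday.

Those entries just above the cutoff all rest on UB3LYP alone. Its triplet values for small acenes run about 10–30 ppm high against full π-space CASSCF, however clean the spin, so my classifier could learn to call nonaromatic rings antiaromatic. Relabeling comes before training. I will use CASSCF-GIAO with every valence π orbital active wherever affordable. Elsewhere I will add UHF-GIAO at matching geometry and basis, because it typically misses in the reverse direction. Agreement keeps a tag, and modest values spanning zero become "probably nonaromatic." The bias varies, so moving the cutoff will not do.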